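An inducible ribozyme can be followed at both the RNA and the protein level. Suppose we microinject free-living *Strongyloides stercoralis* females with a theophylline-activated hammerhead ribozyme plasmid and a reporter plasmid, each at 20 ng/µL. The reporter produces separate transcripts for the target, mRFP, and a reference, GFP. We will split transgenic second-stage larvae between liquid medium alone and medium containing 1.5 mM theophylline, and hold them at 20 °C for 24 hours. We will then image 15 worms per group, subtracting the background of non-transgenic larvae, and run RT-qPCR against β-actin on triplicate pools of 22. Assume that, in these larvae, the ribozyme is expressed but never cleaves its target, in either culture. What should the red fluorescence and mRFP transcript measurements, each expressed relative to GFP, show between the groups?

Both measurements should be about the same in the two groups. The red-to-green fluorescence ratio and the mRFP-to-GFP transcript ratio in treated larvae should each be close to 1 when divided by the untreated value.

Theophylline is meant to lower mRFP by activating cleavage of its message. If cleavage never happens, that route to RNA loss is closed, and the message continues to be translated. Merely expressing the ribozyme gives no reason for a difference, since both groups do so.

We might wonder whether a day in 1.5 mM theophylline could stress the larvae enough to lower expression and imitate cleavage. However, a general fall in transcription or translation would affect GFP as well as mRFP and largely cancel in the ratio. To mimic knockdown, the drug would have to act substantially more on one reporter than on the other, and nothing here suggests that it would. Both fluorescent proteins are also fairly stable, which buffers their signals over 24 hours, and theophylline does not appreciably absorb the visible light used to image them.

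The same normalisation removes much of the variation in plasmid load between worms, while β-actin drops out when we divide one normalised transcript level by the other. Individual larvae may differ considerably in brightness, but the 15 worms and three pools per group should give overlapping ratios, with no theophylline-dependent knockdown of either RNA or protein.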